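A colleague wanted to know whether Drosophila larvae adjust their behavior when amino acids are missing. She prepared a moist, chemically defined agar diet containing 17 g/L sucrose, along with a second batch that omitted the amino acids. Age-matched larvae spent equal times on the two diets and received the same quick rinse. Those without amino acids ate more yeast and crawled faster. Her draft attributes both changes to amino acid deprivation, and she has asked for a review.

Her interpretation fits the design. The thing to look at in such experiments is what the larvae sat on while deprived. When protein is withheld by substituting strong sugar solution for food, typically 20% sucrose at 0.58 M, the animals become thirsty too. Faster crawling may then disappear after a drink, however much yeast they want.

Her recipe contains 17 g/L sucrose, and dividing by 342 g/mol gives about 0.05 M. That low concentration is shared by both moist diets, and leaving out amino acids lowers the total dissolved material. The deprived larvae therefore face no extra osmotic pull, and there is no reason to ask for a water recovery experiment.

She should proceed with the ordinary comparison between diets, treating independently prepared plates as replicates and reporting an effect size and confidence interval for each behavior. The methods should give the full recipe and exposure time. Her conclusion that removing amino acids increased both yeast feeding and crawling speed can stand as written.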